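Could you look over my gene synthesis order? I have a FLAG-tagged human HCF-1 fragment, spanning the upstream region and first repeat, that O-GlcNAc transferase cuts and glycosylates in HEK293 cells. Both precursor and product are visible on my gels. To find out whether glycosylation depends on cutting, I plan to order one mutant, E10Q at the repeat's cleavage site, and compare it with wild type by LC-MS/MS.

Add two constructs and base your conclusion on them. The main one is a docking mutant, T17A/T19A/T21A/T22A, with E10 intact. The other deletes the repeat. Both stop cleavage while leaving the upstream region able to recruit the transferase.

Although E10Q looks gentle, it creates a tighter, uncleavable binding site and lowers upstream glycosylation, probably by sequestering the enzyme. Used alone, it would make cutting look important. Keep it only as a trapping comparison. The size of its effect is poorly established, so run replicates.

Before ordering, check tryptic coverage. Any lysines you add must go into every construct and leave cleavage and overall glycosylation unchanged. Then verify that the mutants stay uncut, and compare enzyme binding with UDP-GlcNAc present.

Excise wild-type precursor and product separately. For one shared upstream peptide, divide each glycoform's signal by the sum of all forms, unmodified included. Agreement among precursor, product, docking mutant and deletion argues that cutting contributes little, even if E10Q falls. A change in both added constructs could mean lost cleavage or lost recruitment.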